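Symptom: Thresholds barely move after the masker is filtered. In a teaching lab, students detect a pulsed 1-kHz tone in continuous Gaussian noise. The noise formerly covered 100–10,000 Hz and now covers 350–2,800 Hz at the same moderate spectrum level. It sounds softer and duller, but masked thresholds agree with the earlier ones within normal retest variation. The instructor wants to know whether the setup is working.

Accept the thresholds. Narrowing a masker to three octaves around the signal can add roughly 20 dB of masking when it consists of a few randomly changing tones, because listeners lose their ability to tell signal from masker. This masker is steady noise, with no competing tones to confuse with the target, so the ordinary energy account applies. The auditory filter at 1 kHz is roughly 130 Hz wide and lies well inside both passbands. With spectrum level unchanged, it receives the same noise power. Continue the exercise with the existing settings.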